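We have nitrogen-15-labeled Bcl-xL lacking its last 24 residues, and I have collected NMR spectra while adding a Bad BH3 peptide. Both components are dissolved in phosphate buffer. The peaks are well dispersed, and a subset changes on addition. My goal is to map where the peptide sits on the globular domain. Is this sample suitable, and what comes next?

Shortened Bcl-xL reports faithfully only on functions that do not depend on its missing anchor. That becomes a problem in channel or liposome assays, where a folded fragment can appear inactive and verified full-length protein is needed. You are mapping a site on the globular domain in solution, so your sample is suitable.

Assign the free and bound spectra, calculate each residue's combined amide shift change, and plot the largest changes on the structure. Look for a continuous surface patch, remembering that some shifts are indirect, and state your construct boundaries.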